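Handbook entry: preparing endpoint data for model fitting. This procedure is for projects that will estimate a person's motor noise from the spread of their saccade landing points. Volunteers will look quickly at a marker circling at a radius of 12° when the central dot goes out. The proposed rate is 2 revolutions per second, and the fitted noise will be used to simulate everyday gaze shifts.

1. Replace the proposed rate. It cuts amplitude by nearly half and doubles amplitude scatter, which would inflate the fitted noise. Even much slower targets produce undershoot.

2. Pilot a ceiling near 20°/s (0.26 revolutions per second here), because undershoot appears to follow linear speed.

3. Intermix stationary trials as a baseline, and keep short saccades, since excluding them conceals the loss.

4. Analyse direction separately, because the ceiling protects only amplitude.

5. Fit the model once gain (amplitude divided by radius) and scatter are acceptable against that baseline.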